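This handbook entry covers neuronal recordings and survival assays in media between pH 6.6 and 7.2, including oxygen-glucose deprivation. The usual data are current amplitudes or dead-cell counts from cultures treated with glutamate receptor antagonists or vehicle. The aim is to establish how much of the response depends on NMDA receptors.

1. Use 50 µM pure D-AP5. The L-isomer in DL-AP5 potentiates the acid-sensing channel ASIC1a at mildly acidic pH, as do glutamate, aspartate, NMDA and AMPA.
2. Match final pH within 0.02 units, because small mismatches imitate potentiation.
3. Repeat vehicle and antagonist conditions with ASIC1a knocked out or inhibited by 100 ng/mL psalmotoxin-1. Even blockers that leave this channel alone can increase glutamate during deprivation, aggravating ASIC-dependent death.
4. Examine those controls before dismissing NMDA receptors. Protection seen only with ASIC1a disabled suggests a hidden contribution.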